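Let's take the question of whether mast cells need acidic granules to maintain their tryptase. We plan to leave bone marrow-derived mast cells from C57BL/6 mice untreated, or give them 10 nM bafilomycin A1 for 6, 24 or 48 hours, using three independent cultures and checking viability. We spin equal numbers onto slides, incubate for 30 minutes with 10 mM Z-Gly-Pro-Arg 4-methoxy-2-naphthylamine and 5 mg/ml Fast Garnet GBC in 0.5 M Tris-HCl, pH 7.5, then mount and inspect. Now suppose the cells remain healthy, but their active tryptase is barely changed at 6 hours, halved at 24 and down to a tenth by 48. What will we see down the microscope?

Your stain depends on active tryptase releasing methoxynaphthylamine, which couples with Fast Garnet to leave an insoluble red-brown deposit. Besides having less enzyme, the treated cells will have less acidic granules, so I would first ask whether that changes enzyme activity or product trapping during staining. It would matter if the pH difference survived, but cytospun cells in 0.5 M Tris should all react at about pH 7.5, and trapping depends on azo coupling. Bafilomycin can also swell granules, spreading the colour and changing its texture, but that is unlikely to mimic or hide a tenfold loss across whole cells.

The error that would not cancel is saturation. Tryptase-rich controls may approach maximum darkness within 30 minutes while weaker cells continue to catch up. That could readily obscure a twofold difference. Hiding the 48-hour loss would require even a tenth of the activity to give full staining, which is less likely in these cultured cells, whose granules are relatively immature. A parallel slide stopped at 5 to 10 minutes would help resolve the intermediate point.

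You should see strong red-brown granular staining in untreated cells and essentially the same at 6 hours. At 24 hours, expect somewhat weaker, more variable staining, although it may not look halved. By 48 hours, the cells should be clearly paler, with faint or sparse deposits and probably enlarged, vacuole-like granules. That progression would support a need for acidity in maintaining active tryptase, while a lysate activity assay would give you the actual fold changes.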